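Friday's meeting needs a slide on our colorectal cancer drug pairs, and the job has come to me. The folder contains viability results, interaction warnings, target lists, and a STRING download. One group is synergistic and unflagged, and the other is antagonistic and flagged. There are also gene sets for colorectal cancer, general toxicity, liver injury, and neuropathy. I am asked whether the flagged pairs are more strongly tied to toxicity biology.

A plot of shortest-path separation would probably put our unflagged pairs nearest to toxicity genes, and someone would call that hidden risk. Yet such pairs tend to be nearest to disease genes too. I can't assume that correcting for degree would fix this, so I'll build the slide around propagation and enrichment.

I'll keep edges scoring above 400, normalize the adjacency matrix as W, and make p₀ uniform over each pair's pooled targets. After iterating p ← 0.5Wp + 0.5p₀ until stable, I'll rank the non-target genes and cut at the point farthest from the line between the curve's endpoints. The upper portion goes into positive-tailed, preranked enrichment against each set of 5–500 genes. Then I'll compare normalized scores with rank-sum tests, checking either direction.

I expect flagged pairs to score higher for general toxicity and liver injury, and lower for colorectal cancer. Neuropathy could stay reversed, as cardiotoxicity can, so I'll check how many genes it shares with the cancer set. My caption must also say that our grouping cannot disentangle synergy from safety.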